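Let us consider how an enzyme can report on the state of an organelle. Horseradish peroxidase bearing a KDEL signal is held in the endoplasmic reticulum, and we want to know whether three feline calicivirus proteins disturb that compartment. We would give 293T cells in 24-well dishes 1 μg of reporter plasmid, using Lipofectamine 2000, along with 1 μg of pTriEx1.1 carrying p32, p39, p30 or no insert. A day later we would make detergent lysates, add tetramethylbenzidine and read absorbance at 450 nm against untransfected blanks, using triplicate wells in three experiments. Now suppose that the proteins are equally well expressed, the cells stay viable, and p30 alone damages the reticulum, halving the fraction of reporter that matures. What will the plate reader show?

Your empty vector makes no comparable protein, so competition for expression machinery could lower the reporter in all three viral groups. To mimic the p30 effect, though, that burden would have to be much greater for p30 alone. With equal DNA and equal expression, p32 and p39 control for it well.

The assay's range needs more attention. As a rough estimate, a few hundred thousand cells could contain several nanograms of active peroxidase or more, while a fraction of a nanogram gives a strong tetramethylbenzidine signal within minutes. A large aliquot developed for too long could therefore push both full and half activity to the ceiling. Nothing in your design forces that, and a quick dilution series of control lysate will set the aliquot and time. Stop with acid as usual to obtain the yellow product read at 450 nm.

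Read within that linear range, p30 wells should give about half the blank-corrected absorbance of p32 and p39 wells, because only mature, haem-loaded enzyme contributes. If those two read about 1.0, expect about 0.5 for p30, with empty vector near 1.0 or somewhat higher and untransfected cells near background.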